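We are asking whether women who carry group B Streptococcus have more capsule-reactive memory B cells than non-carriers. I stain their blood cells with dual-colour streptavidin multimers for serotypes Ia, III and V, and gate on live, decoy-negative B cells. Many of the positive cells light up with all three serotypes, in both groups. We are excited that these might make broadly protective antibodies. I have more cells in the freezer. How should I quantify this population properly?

Restain with a Siglec block before interpreting that breadth. Your three capsules share α2,3-linked sialic acid, and some B cells seem to bind it through Siglecs regardless of their antibody specificity. The decoy detects binding to streptavidin, and dual labelling exposes binding to a dye, so neither removes these cells. A dump channel also leaves them in.

Divide each sample after surface staining. Give one half 10 µg/mL unlabelled anti-Siglec-9 and the other buffer. No timing has been validated, so begin with 15–20 minutes on ice and leave the antibody in. Add multimers at around 2.5 µg/mL for 30 minutes on ice, then wash.

Compare carriers with non-carriers using the blocked halves, accepting only cells with their serotype's two fluorochromes and no other probe colour. List multi-serotype cells separately. These should become rarer with blocking while single-serotype cells remain, but the evidence is slim, so rely on your own paired tubes.

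Any remaining breadth may be real. Competition with free capsule cannot prove that by itself, because free capsule can occupy Siglecs too.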